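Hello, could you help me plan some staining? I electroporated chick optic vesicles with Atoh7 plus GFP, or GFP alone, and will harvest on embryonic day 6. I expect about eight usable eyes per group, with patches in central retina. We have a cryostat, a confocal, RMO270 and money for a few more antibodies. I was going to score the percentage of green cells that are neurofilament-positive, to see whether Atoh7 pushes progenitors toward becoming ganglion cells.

Change the readout first. RMO270 detects neurofilament-M, which amacrine, horizontal, bipolar and photoreceptor precursors also express for a while. If Atoh7 simply produces more neurons, you could mistake that for a fate switch. RA4 is no better, and neither a migrating profile nor a vitreal location identifies a ganglion cell. Here is what I would do.

1. Stage each embryo by Hamburger–Hamilton criteria and compare like with like. Day 6 covers stages 27–31, and labeling shifts considerably across them.
2. Take 10 µm sections at a fixed position 50–600 µm from the optic nerve head, because the center matures first.
3. Apply mouse anti-Islet1, starting at 1:50, with rabbit anti-Prox1 at 1:5,000 and DAPI. Mouse anti-Hu C/D at 1:100 can replace Islet1 and shows migrating cells better, but use one throughout.
4. In thin optical planes spanning the retina's thickness, score GFP cells that have Islet1 and lack Prox1. This removes horizontal cells.
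5. Exclude cells expressing choline acetyltransferase (ChAT), or cross-check with Brn3a on neighboring sections if channels run short. Cholinergic amacrine cells appear around now, with Islet1 but without Prox1 or Brn3a. Their share is unmeasured, so do this with Hu C/D too. Divide your final count by all GFP cells, per embryo.
6. In both groups, confirm that your marker avoids AP2α-positive cells and that Islet1 and Hu C/D largely coincide. This cannot replace step 5, since cholinergic cells lack AP2α.
7. To pair mouse antibodies, dilute Islet1 to about 1:5,000, develop with tyramide, then stain normally with the second. Verify that the ordinary secondary cannot see the diluted Islet1.
8. If you still run RMO270, start at 1:10,000 and call the result precursors and young neurons of mixed type.

Don't let the harvest slip to day 7, when Islet1 and Hu C/D lose specificity. You would then need to validate something like Brn3a, which may miss some ganglion cells. The scheme rests on mostly qualitative colocalization without lineage tracing, so present your percentages as estimates.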